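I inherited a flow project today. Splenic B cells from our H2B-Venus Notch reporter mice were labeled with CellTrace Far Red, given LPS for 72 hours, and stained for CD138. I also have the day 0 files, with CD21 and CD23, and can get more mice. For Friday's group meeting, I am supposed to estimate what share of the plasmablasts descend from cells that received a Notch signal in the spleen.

The cells I must score are differentiating, which matters for this reporter. Even at equal division number, Venus-low cells become more common as CD138 rises. Doubling the signal back for each division could therefore undercount signaled ancestors.

I will start inside one dye peak, split it into CD138 bins, and compare Venus-low percentages. If they climb, division cannot explain the difference.

Next I need the day 0 marginal zone histogram, gated at its valley. Roughly half of those cells will probably be dim already. Such cells keep Hes1 high and seem especially ready to differentiate, so they could supply many of my plasmablasts. I should check Hes1 and Dtx1 in both fractions, remembering that other pathways affect them.

Faster protein loss is possible but unproven. To check, I can culture bright and dim founders separately and look for background-subtracted values below the starting signal divided by 2^n after n divisions, wherever that prediction clears background.

On Friday I will show the bins and explain why they cannot give an ancestry percentage.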